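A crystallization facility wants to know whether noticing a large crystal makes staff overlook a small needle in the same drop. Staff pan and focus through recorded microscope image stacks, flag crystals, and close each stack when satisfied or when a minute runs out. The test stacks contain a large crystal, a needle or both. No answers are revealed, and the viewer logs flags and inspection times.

A crystal is flagged only if it is noticed before the inspector quits, and quitting depends on what the inspector believes remains.

Let F(t) be the chance of noticing a needle within time t, and L the hit rate for lone large crystals. If empty-handed inspectors quit at time T, independence predicts finding both with probability L × F(T). The deficit is L × F(T) − B, where B is the observed rate of finding both.

Now declare that every drop contains crystals. T stretches toward the full minute, so F(T) climbs. In paired drops, the large crystal usually appears early and releases the inspector, leaving B about the same. The deficit grows entirely through its baseline, unless lone needles were already almost always found.

It follows that you should say drops may hold zero, one or two crystals, permit closing without a flag, and ideally add clear drops. Match the stacks by replacing either crystal with debris, calculate the deficit per inspector, and report its components. Transfer to microscopy is reasoned rather than established, so check whether lone-needle misses mostly exhaust the minute.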